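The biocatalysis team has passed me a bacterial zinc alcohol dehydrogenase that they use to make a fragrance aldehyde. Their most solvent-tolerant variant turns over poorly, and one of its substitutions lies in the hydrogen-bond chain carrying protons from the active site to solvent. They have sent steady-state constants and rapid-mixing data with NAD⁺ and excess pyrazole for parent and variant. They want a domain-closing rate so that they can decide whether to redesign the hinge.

A hinge redesign would be wasted if the slow event is really proton transfer. I'll write out the sequence: open enzyme binds NAD⁺, closes, binds pyrazole, and finally loses a proton as the adduct forms. That last event is unimolecular. Excess pyrazole does nothing for it, and this substitution could well have made it the bottleneck.

The deciding experiment is therefore to swap traps, because anything upstream of trapping must keep its rate constants. I'll add caprate, already an anion, and trifluoroethanol, which ionizes without making an adduct. Support for this approach is thin and comes from another enzyme, so I need titrations showing that both bind ours.

I'll load about 2 µM sites against NAD⁺ plus trap and watch tryptophan emission at 320–340 nm with 295 nm excitation. My opening ranges will be 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, adjusted as needed. Every trap gets a concentration grid with both parent and variant.

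With A for cofactor and L for trap, the rates go into k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). I can lose the K_ia term if the data don't define it, and a plain hyperbola will do if L makes no difference. Then I'll tabulate variant-to-parent ratios of k_lim and k_lim/K_A. A collapse with pyrazole alone argues against touching the hinge. Matching slow rates across traps would support the team's assay.

Alongside, I'll time proton release using 10 µM phenol red at 559 nm, in barely buffered sodium sulfate under nitrogen. A slow phase peculiar to one trap that tracks the protons and quickens at higher pH would indicate deprotonation within the ternary complex.

Finally, I'll numerically integrate the whole mechanism against all curves for the fastest trap, assigning each enzyme species a fluorescence factor. The resulting closing and reopening constants must suit the other traps, and the implied dissociation constants should match the steady-state ones. I'll tell the team that these estimates assume binding after closure and may still contain some trapping delay.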